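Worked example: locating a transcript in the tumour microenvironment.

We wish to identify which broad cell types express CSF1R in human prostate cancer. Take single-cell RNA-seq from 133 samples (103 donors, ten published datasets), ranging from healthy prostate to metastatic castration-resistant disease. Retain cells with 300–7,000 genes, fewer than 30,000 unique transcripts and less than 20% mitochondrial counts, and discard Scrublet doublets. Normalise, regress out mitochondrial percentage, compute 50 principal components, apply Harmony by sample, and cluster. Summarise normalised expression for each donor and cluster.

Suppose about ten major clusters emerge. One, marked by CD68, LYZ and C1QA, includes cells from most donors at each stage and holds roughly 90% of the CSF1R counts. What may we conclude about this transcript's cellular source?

CD68, LYZ and C1QA together identify the cluster as macrophages and related monocyte-lineage cells. CSF1R encodes the receptor for a growth factor on which these cells depend, so its concentration there makes biological sense.

With ten datasets pooled, could the cluster be a technical grouping that we have mistaken for a cell type? If so, we would expect its cells to come mainly from one or a few studies. Instead, they come from most donors at every stage and share a coherent set of lineage markers. The differences between macrophages and epithelial, stromal or lymphoid cells involve hundreds of genes and generally exceed study effects even before Harmony is applied. Residual batch effects might blur fine macrophage subtypes, but they would not gather roughly 90% of a transcript's counts into one lineage shared across so many donors.

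We conclude that macrophages and related monocyte-lineage cells are the predominant source of CSF1R transcripts in these human prostate and prostate cancer samples.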